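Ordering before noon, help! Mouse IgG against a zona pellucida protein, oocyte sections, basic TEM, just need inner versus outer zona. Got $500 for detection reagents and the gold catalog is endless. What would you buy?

Buy goat anti-mouse IgG (H+L) conjugated to 10 nm gold, EM grade, in the smallest size offered. It's easy to see on a basic TEM without enhancement, and plenty precise for inner versus outer zona. Aurion or BBI conjugates are both good, and one vial should fit your budget.

Add these if you don't have them:

- Get BSA and normal goat serum for blocking.
- Use Formvar-coated nickel grids, since copper can corrode during incubations.
- Include a matched mouse isotype control if money allows, because the zona can be sticky.

If 10 nm is out of stock, 12 nm is fine. Start at 1:25 for an hour, and don't freeze the vial.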